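An intervention can change a readout while leaving alone the process that it supposedly reports. Yeast exposed to mating pheromone, for example, can accumulate extra fluorescent reporter whichever promoter drives it. The mechanism is unknown, but the brighter cells make an unregulated promoter look induced, until a normally constant promoter is tested alongside it.

Likewise, deleting efflux pumps from *Vibrio cholerae* in rich medium raises expression of *hutA*, a gene used to indicate iron starvation. An envelope stress response is responsible, and other iron-regulated genes stay level. In both cases, the intervention has its own route to the signal.

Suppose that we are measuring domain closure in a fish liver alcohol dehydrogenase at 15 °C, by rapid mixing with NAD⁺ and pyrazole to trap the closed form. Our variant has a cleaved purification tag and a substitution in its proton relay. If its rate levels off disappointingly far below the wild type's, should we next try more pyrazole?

This assay also puts an intermediary between event and measurement, and anything that delays the intermediary makes the event look slow. The substitution corresponds to the pheromone or pump deletion, and trapping corresponds to reporter expression. Bound pyrazole must lose a proton and form an adduct, so a damaged relay could be mistaken for a stiff hinge. For the fish enzyme, this is a suspicion to test.

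More pyrazole will not test it. A first-order step after binding runs no faster once the trap is saturating, and a relay mutation can make that step the slowest. Instead, try trifluoroethanol, which forms no adduct, at 4–30 mM with 0.05–1 mM NAD⁺. Follow tryptophan quenching, then repeat with caprate, which is already ionised, treating wild type identically. Closure that precedes trapping must have the same rate constants with every trap, so a large loss confined to pyrazole implicates its chemistry. Estimate closure by globally fitting the fastest trap's progress curves.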